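A wheat breeder would naturally assume that a line which succumbs to bunt fungus indoors will succumb outdoors. Yet some lines that fail after artificial chilling and greenhouse growth resist well in fields, probably because prolonged cold weakens their defences.

Heartworm larvae raised in dishes are similarly misleading. Probably through frailty, they are paralysed by doses that larvae from animals withstand. In both cases, an artificial setting exaggerates vulnerability.

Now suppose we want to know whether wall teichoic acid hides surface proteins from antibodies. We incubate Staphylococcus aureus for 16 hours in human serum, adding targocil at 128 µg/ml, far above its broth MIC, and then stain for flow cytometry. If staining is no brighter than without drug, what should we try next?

Notice that we borrowed our confidence in the drug from an artificial medium. Broth is our greenhouse or dish, and serum our field or animal, so inhibition may be weaker than we think, and we could abandon a sound hypothesis.

With larvae you would raise the dose. Here there is a better lead, which no analogy supplies. For unknown reasons, targocil's attack on export leaves D-alanylated polymer elevated in these non-dividing cells, whereas inhibiting the first enzyme, TarO, prevents the rise.

So repeat with tarocin A1 at 64 µg/ml and, separately, tunicamycin at 128 µg/ml. Check viable counts, and measure polymer and D-alanine from equal cell numbers. Once both match broth levels, return to the cytometer.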